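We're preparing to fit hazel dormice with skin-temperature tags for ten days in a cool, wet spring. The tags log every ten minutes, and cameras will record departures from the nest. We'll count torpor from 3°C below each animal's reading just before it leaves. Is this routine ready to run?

Your plan trusts one reference to be normal in every individual. Wherever a reference can itself be depressed, scores built on it shift. In viral entry screens, some cells resist the supposedly universal control, probably through a block specific to it, and dividing by it exaggerates everything else.

Bats in cool climates can have cold skin for days, even at departure, so both departure and modal anchors undercount their torpor. I only suspect this in dormice, but it would make the coldest animals seem less torpid.

Add one check before scoring: see whether each trace reaches a warm plateau before departure. If so, keep your rule. Otherwise, try each animal's 80th percentile over all ten days, minus 3°C. Plot that percentile too, and accept it only if it lies among truly warm readings, which must make up over a fifth of the record.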